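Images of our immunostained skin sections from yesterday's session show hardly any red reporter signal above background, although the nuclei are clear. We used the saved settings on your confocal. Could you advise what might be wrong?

My first suspicion is that the saved settings don't suit your reporter. If it is LSSmScarlet, a standard red preset using 561 nm will barely excite it, so try 488 nm and collect at about 580 to 650 nm. For mCherry or tdTomato, 561 nm is right. Check that the laser and detector actually loaded, ideally with a known bright slide.

Next, image an unstained neighbouring section. If it is bright, staining has damaged the reporter, usually through peroxide, methanol or heat retrieval, so omit that step or image beforehand. With LSSmScarlet, even a mild 0.3% peroxide block can erase the signal.

If both are dark while the positive slide works, suspect low expression or fixation, and try an antibody against the reporter with a far-red secondary. Include reporter-negative skin, because hair and the cornified layer autofluoresce strongly.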